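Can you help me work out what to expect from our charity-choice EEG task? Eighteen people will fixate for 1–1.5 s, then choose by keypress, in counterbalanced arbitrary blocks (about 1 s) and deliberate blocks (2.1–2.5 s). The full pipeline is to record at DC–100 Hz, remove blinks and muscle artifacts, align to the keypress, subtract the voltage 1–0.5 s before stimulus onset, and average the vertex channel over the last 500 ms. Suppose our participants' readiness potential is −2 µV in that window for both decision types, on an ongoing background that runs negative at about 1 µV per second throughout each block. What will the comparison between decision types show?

Deliberate choices will look more negative by about 1.1–1.5 µV, even though the readiness potentials are identical.

Your DC recording retains the background drift, and baseline subtraction removes only its starting level. The baseline is centred 0.75 s before the stimulus and the measurement window 0.25 s before the keypress, so their separation is the response time plus 0.5 s. For arbitrary choices, that is 1.5 s, adding −1.5 µV and giving about −3.5 µV in total. For deliberate choices, it is 2.6–3.0 s, giving about −4.6 to −5.0 µV. The gap is more than half the size of the real potential. Counterbalancing and averaging will not remove it, because the drift has the same sign in every block and is tied to response time.

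Estimate the background slope across each continuous block and subtract it before epoching. You can check the result using a baseline at a fixed interval before the keypress, early enough to precede preparation in both conditions. After detrending, both should come out near −2 µV.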